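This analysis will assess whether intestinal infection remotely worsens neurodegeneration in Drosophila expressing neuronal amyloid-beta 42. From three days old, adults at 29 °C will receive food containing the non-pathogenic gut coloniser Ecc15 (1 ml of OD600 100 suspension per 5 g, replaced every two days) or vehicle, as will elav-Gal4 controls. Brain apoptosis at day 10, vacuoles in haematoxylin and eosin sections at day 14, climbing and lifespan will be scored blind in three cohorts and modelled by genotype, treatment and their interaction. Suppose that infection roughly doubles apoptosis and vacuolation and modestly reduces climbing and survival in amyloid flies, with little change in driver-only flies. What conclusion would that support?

The word that needs most care is "remotely", since bacteria escaping a leaky gut could damage the brain directly. For that to explain doubled pathology, though, Ecc15 would have to cross the peritrophic matrix and epithelium, survive haemolymph defences and pass the glial blood-brain barrier in a substantial share of amyloid flies by day 10. Oral Ecc15 normally stays in the adult gut, so this is unlikely even with repeated dosing at 29 °C. Plating haemolymph and dissected brains from surface-sterilised flies would be a cheap confirmation.

General sickness or reduced feeding could also contribute to the modest climbing and survival changes. However, the driver-only flies eat the same food with little harm, and frailty alone is a poor explanation for doubling two measures of brain damage.

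Provided the interaction holds up, including on a proportional scale given the controls' low baseline, your result would support the conclusion that intestinal infection aggravates amyloid-beta 42 neurodegeneration, most plausibly from a distance, while doing little to otherwise healthy brains over this period. It would not identify the messenger or show that amyloid load rises. Immune signalling, haemocytes and oxidative stress would be sensible things to test next.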